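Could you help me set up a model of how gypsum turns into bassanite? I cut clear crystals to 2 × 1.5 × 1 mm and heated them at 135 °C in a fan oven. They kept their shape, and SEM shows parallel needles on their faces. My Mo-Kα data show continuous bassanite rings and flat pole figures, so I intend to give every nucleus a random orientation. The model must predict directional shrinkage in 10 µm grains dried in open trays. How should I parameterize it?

Measure orientation in fine grains before building in random nucleation. Even a 1–2 mm crystal apparently traps water, whatever the fan does. That water dissolves gypsum and precipitates random bassanite beneath the aligned surface. Your 10 µm grains can release their water and inherit the parent's orientation.

1. Grind unheated gypsum, pass it through a 35 µm sieve and heat it uncovered at 130 °C for one hour.
2. Divide percentage mass loss by 15.7 to estimate conversion. Losses nearing 20.9% indicate soluble anhydrite. Store the product under dry nitrogen.
3. Disperse it in absolute ethanol onto carbon-coated TEM grids, and record brief electron diffraction patterns from several grains and positions.
4. Index any new rings, because the beam can create CaO.

Single-crystal bassanite spots from porous grains that each began as one crystal support using oriented nuclei. Provisionally put bassanite's c-axis along gypsum [100] in C2/c, and index the parent to confirm this. The crossover size is unknown, so measure a thickness series by one technique before modelling coarser grains.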